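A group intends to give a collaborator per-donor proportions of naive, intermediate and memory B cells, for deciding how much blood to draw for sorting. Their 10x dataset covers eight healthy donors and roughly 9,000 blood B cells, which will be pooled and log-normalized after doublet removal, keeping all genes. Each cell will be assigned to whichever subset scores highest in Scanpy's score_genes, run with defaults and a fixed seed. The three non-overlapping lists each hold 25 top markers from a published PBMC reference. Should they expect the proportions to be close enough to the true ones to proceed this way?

Nine thousand cells across eight donors is about 1,100 each, so a subset at 10% has a sampling error near one percentage point. That is ample precision for planning a blood draw. Systematic misassignment could be much larger, so I need to compare the biological differences between scores with their built-in offsets.

The function subtracts the mean of expression-matched control genes from the mean of the markers, using 25 bins by default. With all genes kept, perhaps 30,000, each bin holds about 1,200. Most genes are barely detected in B cells, so the top bin stretches from modestly expressed genes to the most abundant transcripts. Many markers will land there, where the matching is very loose. Lists drawn from a PBMC reference may also contain general B cell genes such as MS4A1 or CD79A, which are high in all three subsets.

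If one list has just three more genes sitting 1.5 log units above their controls, it gains 4.5 divided by 25, or 0.18, in nearly every cell. Intermediate and memory cells lie along a continuum, and their real score differences could easily be that small. Clear naive cells may survive such an offset, but taking the highest score could move much of the intermediate population into or out of its category. Non-overlapping lists do not equalize the baselines, and a fixed seed only makes the offset repeatable. Pooling gives every donor the same bias, so agreement among donors would not reassure me.

The rarest subset sets the blood volume. If a true 5% is reported as 15%, the collaborator collects a third of the cells needed. Standardizing each score would not settle this, because forcing equal means and spreads tends to favor similarly sized groups.

I would not rely on these proportions. They should instead cluster the pooled B cells, label the clusters by the joint pattern of IGHD, TCL1A, CD27 and switched isotypes, matching the collaborator's intended sorting gates, and report each donor's counts under those labels.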